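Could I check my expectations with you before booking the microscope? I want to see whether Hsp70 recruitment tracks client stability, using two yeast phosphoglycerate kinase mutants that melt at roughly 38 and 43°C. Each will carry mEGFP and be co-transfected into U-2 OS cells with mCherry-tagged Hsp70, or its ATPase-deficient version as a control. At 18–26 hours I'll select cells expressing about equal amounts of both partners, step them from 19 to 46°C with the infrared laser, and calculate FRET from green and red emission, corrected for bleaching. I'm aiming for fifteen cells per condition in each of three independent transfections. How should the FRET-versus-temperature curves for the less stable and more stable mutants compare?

Hsp70 binds hydrophobic stretches that a folded protein keeps buried, so FRET should rise when the kinase starts to open and the chaperone brings mCherry close to mEGFP. Could the tags themselves unfold and mimic that? They would have to give way by 46°C, and these barrels stay folded to roughly 70°C or more, so no. Their brightness does drift with temperature, but that is a smooth change shared by both mutants, and it wouldn't move one onset relative to the other.

So I'd expect both curves to follow a fairly level baseline and then turn upward, with the less stable mutant going first. Some molecules are already unfolded below the melting midpoint, so as a rough guess, look for onsets in the mid-30s for the 38°C mutant and near 40°C for the 43°C one. The cell may shift both a little, but the gap should be around 5°C. Compare onsets, since the more stable mutant may still be climbing at 46°C. The ATPase-deficient control should rise much less. Go ahead and book it.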